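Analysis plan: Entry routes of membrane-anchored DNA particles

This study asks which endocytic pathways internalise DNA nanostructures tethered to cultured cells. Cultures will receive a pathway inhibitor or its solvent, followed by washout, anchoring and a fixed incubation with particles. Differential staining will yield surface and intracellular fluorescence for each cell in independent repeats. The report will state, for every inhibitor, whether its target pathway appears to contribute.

Surface and intracellular particles have no fixed sum, because binding continues from the medium and can itself be weakened by prior inhibitor exposure, even with artificial tethers. We therefore predict decreases in both measurements, without specifying how large the surface decrease will be. Intracellular fluorescence alone could overstate the block.

Within each repeat, we will subtract background and report two inhibitor-to-solvent ratios together: S for surface and I for intracellular signal. I substantially below S will indicate probable entry impairment. Comparable decreases will be recorded as compatible with reduced attachment.

Since uptake and binding are not proportional, the deciding comparison will use a particle titration in solvent-treated cultures. A pathway will be proposed only if inhibited cells internalise less than this curve predicts for their surface signal, at a tolerated dose in matched buffer. We will check assignments against anchor loading, an alternative tether, untethered particles and binding at 4 °C.

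Our prediction rests on sparse evidence, so an unchanged or increased S will be reported as found.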